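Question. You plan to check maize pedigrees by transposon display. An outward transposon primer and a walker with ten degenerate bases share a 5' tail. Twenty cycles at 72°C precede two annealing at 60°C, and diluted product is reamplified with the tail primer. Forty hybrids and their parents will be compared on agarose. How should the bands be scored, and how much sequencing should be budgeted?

Model answer. Scoring depends on what the bands are, and two kinds of product compete here. The wanted kind requires one unlikely event, and the unwanted kind requires two. When chances are few, that second requirement can outweigh a large excess of starting sites, because a small probability is squared.

A junction strand, already multiplied by linear copying, needs the walker once. Background needs it at both ends, with only two cycles available. This is probably why counting genomic walker sites so badly overstates background. Trusting that count would mean discarding good markers or sequencing every band.

Discrete bands should therefore be scored as junctions, subject to controls. For each new template, run round one with each primer alone and with both, and reamplify all three. Only the pair should give bands, although faint smears are acceptable. Budget for cloning and sequencing a representative handful, and check that each hybrid shows its parents' bands. Hold the permissive cycles at two throughout, reducing them if the walker alone gives bands.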